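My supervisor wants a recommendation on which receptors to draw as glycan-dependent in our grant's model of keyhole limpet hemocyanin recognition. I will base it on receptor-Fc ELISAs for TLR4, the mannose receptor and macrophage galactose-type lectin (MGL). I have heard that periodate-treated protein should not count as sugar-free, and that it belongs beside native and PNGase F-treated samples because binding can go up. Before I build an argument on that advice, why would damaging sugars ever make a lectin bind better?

The effect itself is clear. On this plate-bound hemocyanin, periodate increases MGL binding, whereas PNGase F leaves it about where it started. Both decrease mannose receptor and TLR4 binding.

The reason is unsettled. Periodate cuts vicinal diols into amine-reactive aldehydes and spares residues without such diols. Damage to outer sugars might uncover surviving galactose for MGL. Alternatively, aldehydes or crosslinks could improve coating, cluster ligands or capture MGL. Either way, I would have made a modified ligand, and reading its signal as sugar-independent would put a false arrow in our model.

I will therefore coat native, oxidized and digested protein equally and probe each with all three receptors. To interpret the gain, I will repeat MGL on native and oxidized protein with GalNAc, mannose or EDTA. Inhibition by GalNAc and EDTA but not mannose would support sugar recognition without proving that galactose was uncovered.

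For the grant, I will draw glycan-dependent arrows where both treatments lower binding, as I expect for the mannose receptor and TLR4, and describe the MGL gain separately as a property of oxidized protein.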